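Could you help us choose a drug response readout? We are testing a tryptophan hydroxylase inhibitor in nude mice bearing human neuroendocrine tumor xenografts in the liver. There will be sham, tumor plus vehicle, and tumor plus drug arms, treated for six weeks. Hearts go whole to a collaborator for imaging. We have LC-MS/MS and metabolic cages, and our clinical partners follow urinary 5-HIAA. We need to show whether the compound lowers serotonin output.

Build the plan around urinary serotonin normalized to creatinine. Although the tumor cells are human, the body clearing their serotonin is a mouse. In mice with serotonin-producing liver tumors, 5-HIAA can sit near sham levels even as the right valves remodel, possibly because glucuronidation takes up the excess. With no elevation to reverse, an effective drug could be hard to recognize.

1. Pilot both analytes in shams and untreated tumor-bearing mice. Support for this approach is narrow and other groups' results are mixed, so confirm which marker separates your animals. Use the sham urine to set the dilution and quantification limit, expecting trace serotonin even with tumors.
2. Start the main experiment with about ten mice per arm. Deaths, failed collections and imaging artifacts may leave about seven.
3. Put each mouse in its own metabolic cage for the 24 hours before termination, then freeze the urine without delay.
4. On the assay day, thaw it, spin for ten minutes at 2,000 × g and 4°C, and acidify to pH 2–3.
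5. Measure unconjugated serotonin by LC-MS/MS with a deuterated serotonin internal standard. Begin with the 50–5,000 nM calibration range used for electrochemical HPLC, and verify it on your instrument.
6. Determine creatinine in that same urine and compute ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].
7. Confirm that the vehicle arm exceeds concurrent shams, then compare drug with vehicle. Exponentiating the difference in mean log values gives the fold change.
8. Plot individual values against tricuspid and pulmonary valve volumes, and check that the left valves are spared. Record tumor burden too, since smaller tumors could also explain lower output.

Keep 5-HIAA as a secondary result for your partners. Blood is a poor fallback, because peripheral samples may miss serotonin already removed by the lungs, and sampling the right ventricle endangers your collaborator's specimens.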